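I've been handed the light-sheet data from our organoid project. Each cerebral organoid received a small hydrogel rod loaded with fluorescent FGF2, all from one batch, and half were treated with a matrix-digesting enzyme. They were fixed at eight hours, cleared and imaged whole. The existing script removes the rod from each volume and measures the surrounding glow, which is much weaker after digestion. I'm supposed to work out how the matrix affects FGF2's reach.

The script throws away the first thing I need to see. A rod holds a limited supply, just as a soaked bead does, and digested tissue might empty it faster or make its protein less stable. Coming from one batch only makes the rods equal at the start. These organoids might even have had more FGF2 around the rod early on.

So I need earlier samples. I'll request one, two, four and eight hours, with both groups handled in parallel. The evidence I'm leaning on comes from a different ligand and tissue, so those times are provisional.

In every volume I'll measure a thin shell just beneath the rod's surface. If that saturates, I'll need an extra, shorter exposure, identical for all groups. I'll measure tissue separately in 10 µm shells out to about 200 µm. Blank rods in matching organoids will supply backgrounds for both, and I'll scale everything to the earliest controls' mean innermost tissue shell.

Then I'll calculate each profile's area and let residuals decide between an exponential and a power law, log I = a + b log d. With d in micrometres from the surface, b describes decay and a estimates log intensity at 1 µm.

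Before interpreting those, I'll run a treatment-by-time ANOVA on rod signal and inspect the confidence intervals. I'll check that the intercepts agree too, though they come from tissue and can't stand in for the rods.

Where rods match, area and slope differences belong to the tissue. Where they diverge, I'll report depletion and rely on earlier, matched times, remembering that depletion may explain only part of the loss. Dividing by final rod brightness is tempting but unvalidated, since the glow includes protein released earlier. I'll claim a steady state only if successive profiles agree within a group.

If the treated rods are depleted and no more organoids are available, my report must say that source and tissue effects can't be separated.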